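Identifying a protein in a cell extract is the job of the Western blot, in which antibodies reveal their target as a dark band. Antibodies from rival companies can converge on a strong band that is the wrong protein, probably because they were raised against overlapping regions and make the same mistake. Separate origins do not make two tests independent if a single flaw can reach both.

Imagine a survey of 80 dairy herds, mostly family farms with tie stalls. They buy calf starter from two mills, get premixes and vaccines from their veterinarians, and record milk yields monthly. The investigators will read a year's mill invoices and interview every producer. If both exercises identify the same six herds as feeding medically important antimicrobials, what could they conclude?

Paperwork and memory seem as separate as two antibody companies, yet one kind of purchase can defeat both. A premix sold by a veterinarian never enters the mill's books, and producers may not report it, possibly because they don't consider it medicated feed. Unlike the false band, the six herds need not be doubted. The mistake would be to clear the other 74.

The defensible conclusion is that at least six herds used these drugs, and that both sources may miss direct veterinary sales. Limited evidence suggests that the real number could be about double, which is no licence to multiply by two. To get a fuller count, obtain every attending practice's prescriptions and sales, match them against mill deliveries, and include each herd with a purchase or reported use in any source.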